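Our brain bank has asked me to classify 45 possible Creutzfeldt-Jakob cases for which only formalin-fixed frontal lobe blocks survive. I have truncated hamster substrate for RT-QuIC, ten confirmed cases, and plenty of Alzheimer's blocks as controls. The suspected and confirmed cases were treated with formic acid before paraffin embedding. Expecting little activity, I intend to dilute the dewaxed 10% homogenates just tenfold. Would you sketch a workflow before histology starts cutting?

A tenfold dilution gives 10⁻² tissue, where prion-free samples can react and overlap with real cases. I would proceed this way.

1. Ask histology to deface each block with a fresh blade and change blades again for your sections. Carry-over can keep reappearing, so replication alone will not expose it.
2. Select dozens of controls with matching formic acid treatment, since it reduces seeding.
3. Titrate controls and confirmed cases, weak ones included, between 10⁻² and 10⁻⁸. Not every laboratory sees controls react. If yours do, repeat the clean cutting and retest.
4. Adopt whichever single dilution best distinguishes the groups. Start by diluting homogenate 1:1,000, giving 10⁻⁴, in PBS with 0.1% SDS and N-2. Seed four wells with 2 µL into 98 µL each.
5. Call a case positive if at least two wells rise and its mean peak is over five standard deviations above the control mean. For a lone rising well, add four wells, judge all eight, and recut if suspect.
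6. Validate on separate known blocks, and refer cases reacting only at 10⁻² or 10⁻³ for immunohistochemistry.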